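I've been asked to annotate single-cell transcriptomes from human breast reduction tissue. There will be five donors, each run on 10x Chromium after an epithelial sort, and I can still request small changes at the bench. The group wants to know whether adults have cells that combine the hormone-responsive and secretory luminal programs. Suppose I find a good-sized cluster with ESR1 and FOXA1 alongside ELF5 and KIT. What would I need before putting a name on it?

I'd need evidence that each barcode is one cell. In adult mouse mammary epithelium, some clusters mixing the corresponding types have doublet signatures, whether or not the cells were sorted. My instinct would be to say that the cluster is too big for the loading rate, but that rate describes only cells that meet by chance. The mouse clusters can imply several times as many doublets overall.

So I'll cluster donor by donor before any integration, looking for mixed groups with raised transcript and gene counts and nothing uniquely their own.

Then I'll score the cell cycle. I don't want to throw away proliferating cells, which also have plenty of RNA but give themselves away with MKI67. Anything with its own markers or ordinary singlet counts stays.

Next comes DoubletFinder. I'll use a 20% expected rate and pN = 0.25 as workable values, select pK for each donor, and see whether the calls collect in the mixed group.

If it still looks suspicious, I'll average the mean normalized profiles of the two parent populations and correlate that artificial pair with the group's mean. My working bar is 0.99 or higher. I'll put each parent's own correlation beside it, since luminal cells are much alike to begin with.

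I'll remove a group as putative doublets only when the counts, the lack of markers, the calls and the mixture all agree. After that I'll merge the donors and go through it again at 10%.

Can I be sure this will work? The pattern in mice is solid, and exceeding the loading rate doesn't make a cluster real in any species. How well the screen transfers to human tissue isn't established, so here it is something to try, and it could take some real intermediates with it.

Before claiming an intermediate, I'll stain loading suspension for nuclei and a marker of each parent, then count how many double-positive objects are attached pairs and how many are lone cells. Pairs would point to doublets and lone cells to co-expression. I'm asking the bench today to reserve an aliquot from every donor.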